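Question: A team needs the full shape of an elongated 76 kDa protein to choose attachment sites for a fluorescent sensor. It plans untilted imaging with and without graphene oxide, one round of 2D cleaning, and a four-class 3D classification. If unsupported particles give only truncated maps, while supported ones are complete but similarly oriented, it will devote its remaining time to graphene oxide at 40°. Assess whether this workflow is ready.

Model answer: The workflow treats failure to form a separate class as proof of absence. Yet clustering noisy data spends most of the available groups on variations of the prevailing type. A less frequent type may receive no group of its own, even when many examples are present.

Here the prevailing type is the partial protein. Complete molecules may be lost during cleaning or scattered among the four maps. The team would then undervalue its unsupported data, and might exchange complementary views already recorded for weaker, tilted images.

The plan needs revision. The team should identify the vulnerable region from the graphene oxide averages, return to the uncleaned unsupported stack, and remove the dominant truncated classes. It should repeat 2D classification with more classes until no further complete views appear, keeping those with secondary structure and that region. Selection in 3D appears less accurate for this purpose. Because these findings come from a single protein, the team must measure its own intact fraction and compare orientations. Complementary sets should be merged, cleared of duplicates and refined, and the helix count checked against prediction.

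If the missing views are not recovered, tilting is reasonable, but its benefit varies. A trial at 30–35° should show new, detailed views and an improved map before the remaining time is committed.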